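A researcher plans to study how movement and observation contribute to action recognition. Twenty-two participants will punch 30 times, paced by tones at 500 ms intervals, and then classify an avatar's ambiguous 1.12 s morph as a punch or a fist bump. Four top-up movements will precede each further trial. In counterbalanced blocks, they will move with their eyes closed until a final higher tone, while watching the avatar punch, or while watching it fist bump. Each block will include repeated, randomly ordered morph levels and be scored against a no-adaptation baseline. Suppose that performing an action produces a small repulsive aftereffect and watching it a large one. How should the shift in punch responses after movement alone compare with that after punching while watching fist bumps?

I'll follow the adaptation from its source to the button press. A repulsive aftereffect pushes an ambiguous action away from the adapted one. Punching should therefore make the morph look more like a fist bump, while watching fist bumps should make it look more like a punch. In the mixed block, the two influences oppose each other.

Could closing the eyes be what allows the motor effect to appear, by leaving the visual system free for motor signals or imagery to act on? If so, that effect might shrink when the eyes are open, and I couldn't assume it carries over intact. But losing it would only remove a small opposing influence from the mixed block. To reverse my prediction, opening the eyes would have to make the motor effect stronger than the large visual one, which is the opposite of what this mechanism proposes. It limits claims about exact additivity, but leaves the comparison standing.

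Next I ask what gets lost before the judgement. Some adaptation will decay while the eyes reopen and the 1.12 s morph plays, and some could carry into the next block. However, the four top-up movements refresh the current condition before each trial, and counterbalancing spreads carryover across conditions. Random ordering of the morphs keeps their own aftereffects from consistently favouring either answer. These losses might soften the shifts, but I see no reason for them to erase a large visual advantage.

Relative to baseline, I expect movement alone to produce a small decrease in punch responses. Punching while watching fist bumps should produce an increase in punch responses, probably larger in magnitude, because the visual aftereffect dominates. The shifts should thus run in opposite directions, with the concurrent punching at most trimming the visually driven one.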